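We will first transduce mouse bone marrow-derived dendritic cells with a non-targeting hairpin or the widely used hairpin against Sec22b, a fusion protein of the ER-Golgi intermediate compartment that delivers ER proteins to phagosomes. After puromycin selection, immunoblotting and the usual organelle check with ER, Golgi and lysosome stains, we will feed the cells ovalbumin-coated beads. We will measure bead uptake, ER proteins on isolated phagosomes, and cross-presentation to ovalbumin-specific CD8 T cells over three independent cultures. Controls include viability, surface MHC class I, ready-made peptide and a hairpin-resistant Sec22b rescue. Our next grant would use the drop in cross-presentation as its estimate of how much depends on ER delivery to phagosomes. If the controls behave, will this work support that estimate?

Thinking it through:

The hairpin could silence genes besides Sec22b, and one of those might affect cross-presentation. The resistant rescue addresses this well, because restoring Sec22b would leave unintended silencing in place. If presentation recovers fully, I can reasonably attribute the loss to Sec22b.

Transduction and puromycin can stress or activate dendritic cells, changing how they handle antigen. However, the non-targeting cells receive the same treatment, and viability, uptake and surface MHC class I would expose major differences. The beads could carry endotoxin or shed ovalbumin, but both groups get those too, so I doubt either would create the gap.

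Sec22b itself is harder to set aside. It supports ordinary traffic between the ER and Golgi, acts at membrane contact sites, and influences phagosome maturation. Depleting it could therefore change the supply of proteases or hasten fusion with lysosomes. Ovalbumin destroyed too quickly yields fewer usable peptides, so presentation could fall through a route other than the loss of ER proteins from phagosomes.

Would the controls separate those routes? Organelle stains show appearance, which can remain normal while transport rates change. Surface MHC class I measures an accumulated pool, ready-made peptide bypasses processing, and uptake says nothing about what happens inside the phagosome. The rescue restores every Sec22b function together. Even fewer ER proteins on isolated phagosomes would show only that delivery fell alongside presentation. Every control could thus behave while much of the drop had another cause, and incomplete knockdown means the drop is not a secure upper limit either.

I am fairly confident that this work would not support the proposed estimate, although I cannot tell how large the other contributions would be. The grant should describe the result as the effect of Sec22b depletion on cross-presentation, accompanied by reduced ER delivery. Measuring phagosomal ovalbumin degradation and secretory transport in the same cultures would test the main alternatives, but assigning a fraction to ER delivery should remain an aim of the grant.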